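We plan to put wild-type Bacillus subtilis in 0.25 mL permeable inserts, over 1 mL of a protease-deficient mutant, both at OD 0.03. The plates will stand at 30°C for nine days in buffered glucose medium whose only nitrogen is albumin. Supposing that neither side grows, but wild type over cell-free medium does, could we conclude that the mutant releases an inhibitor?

Consider that a small group of cells would be digesting food for a much larger one. That burden alone can bring growth to a standstill, most likely because the digesters pay for the enzyme and keep too little of what it releases.

Your volumes make the mutant 80% of the connected population. The control would show that its presence suppresses the wild type, but removal of nitrogen could do that, and you might spend months hunting a nonexistent inhibitor.

In Bacillus on protein, this proportion of non-producers can arrest both strains despite the membrane. It isn't seen in every lab's system, and some mixtures eventually equal or exceed pure producers, so test it. Repeat the pairing on glutamate, where both should grow in about three days. Swap compartments to give 20% mutant, which should restore growth on albumin. Because swapping also changes position, vary ratio and albumin concentration within one layout too, and follow every mixture to its plateau.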